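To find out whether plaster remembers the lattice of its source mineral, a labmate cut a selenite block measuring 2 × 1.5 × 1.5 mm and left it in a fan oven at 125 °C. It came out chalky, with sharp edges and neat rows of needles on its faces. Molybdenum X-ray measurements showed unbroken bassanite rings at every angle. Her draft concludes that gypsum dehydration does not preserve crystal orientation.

That conclusion holds only for the bulk of this block. Even at this modest size, and despite the fan, water probably remained inside, dissolved gypsum and redeposited it as jumbled bassanite. Any aligned outer layer contributes too little diffraction to stand out, and the needles reveal nothing about the centre.

The essential revision is to grind first and heat afterwards. She should pass fresh selenite through a 35 µm sieve and give it an hour, uncovered, at 130 °C. Percentage weight loss divided by 15.7 estimates conversion, while a loss approaching 20.9% signals soluble anhydrite. After storage under dry nitrogen, the grains should go onto carbon-coated grids from absolute ethanol.

She should then record electron diffraction at several places on several grains, working quickly because the beam can create anhydrite and CaO. Single-crystal bassanite spots from a porous grain that started as one crystal would support preserved orientation.

This changes both size and technique, and the crossover size is not established. Measuring a range of thicknesses on one instrument would isolate the size effect.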